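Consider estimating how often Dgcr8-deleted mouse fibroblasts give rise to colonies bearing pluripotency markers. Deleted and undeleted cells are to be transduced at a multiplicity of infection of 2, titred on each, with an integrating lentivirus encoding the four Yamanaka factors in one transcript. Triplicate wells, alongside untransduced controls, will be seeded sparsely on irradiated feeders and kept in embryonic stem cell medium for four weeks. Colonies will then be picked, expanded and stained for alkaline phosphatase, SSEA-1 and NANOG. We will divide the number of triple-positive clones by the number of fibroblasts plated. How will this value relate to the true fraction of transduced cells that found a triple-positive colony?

The value will be a slight underestimate, roughly 86% of the true fraction, assuming that colonies are recovered and scored faithfully. At a multiplicity of infection of 2, Poisson statistics give a transduced fraction of 1 − e⁻², or about 0.86. The denominator therefore includes about 14% of cells that never received the factors, and dividing the result by 0.86 corrects for them. Because the virus was titred on each cell type, the same factor applies to both and cancels in their comparison. Sparse seeding allows colonies to be assigned to separate founders, and the untransduced wells reveal any background.

One might wonder whether continued expression from the integrated virus is keeping the markers switched on. That would matter for a claim of stable, transgene-independent pluripotency. Here, however, the quantity sought is how often a transduced cell founds a triple-positive colony, and a colony that depends on the transgene still meets that definition. Persistent expression therefore adds no bias to this estimate.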